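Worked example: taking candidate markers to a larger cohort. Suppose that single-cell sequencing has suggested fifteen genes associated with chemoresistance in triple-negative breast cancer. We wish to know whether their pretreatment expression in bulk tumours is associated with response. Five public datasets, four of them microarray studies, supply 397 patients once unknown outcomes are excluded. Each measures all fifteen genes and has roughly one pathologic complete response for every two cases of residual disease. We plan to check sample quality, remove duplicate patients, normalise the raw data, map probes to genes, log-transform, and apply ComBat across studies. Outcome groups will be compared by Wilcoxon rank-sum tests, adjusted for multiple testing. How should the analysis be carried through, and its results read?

Besides response, these tumours differ in study and platform, which can shift expression by more than the biology does. To create a false association, however, study must also track outcome. Here every dataset has about the same one-to-two ratio, so study offsets fall almost equally on both groups and largely cancel. That balance also means ComBat should remove little of the response signal. Residual differences, particularly in the non-array dataset, would mainly add noise, and a large distortion would show up as disagreement between studies.

Bulk expression also reflects immune and stromal content. This could dilute or contribute to a gene's signal, which limits claims about mechanism but does not invalidate an association in bulk tumours.

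The analysis can proceed as planned. Each platform should be normalised appropriately and logged only once, with ComBat applied to all shared genes before the fifteen are extracted. After checking that samples no longer cluster by study, roughly 132 responders are compared with 265 residual-disease cases, using Benjamini–Hochberg adjustment across fifteen tests and reporting pooled and per-study effects. Genes significantly higher in residual disease, with consistent direction, are supported as markers of resistance, though not shown to cause it. Null results argue against a sizeable bulk association without excluding a role in rare cells.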